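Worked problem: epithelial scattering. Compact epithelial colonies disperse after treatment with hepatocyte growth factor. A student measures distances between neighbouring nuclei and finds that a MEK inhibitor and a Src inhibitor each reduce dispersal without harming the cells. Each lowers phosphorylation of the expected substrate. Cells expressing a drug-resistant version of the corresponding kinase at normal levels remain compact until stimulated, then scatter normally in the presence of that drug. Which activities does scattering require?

The decisive detail is that each resistant kinase restores scattering while its inhibitor is still present. Any other protein that the compound binds remains exposed to it in those cells. If such a protein were responsible for the block, the colonies would stay compact.

This matters because two inhibitor hits sometimes have a single cause. Go6983 and LY294002, for instance, are used against PKC and PI3K, but both reportedly act on L-type calcium channels too. Where a shape change depends on those channels, the pair can implicate two uninvolved kinases, reproducibly and with satisfactory viability and phosphorylation controls. Evidence resting on one compound per enzyme therefore calls for chemically distinct inhibitors, activators and direct blockade of the suspected common target.

In the present problem, rescue has already supplied independent evidence for each target, and the straightforward reading holds. Calculate the stimulated increase in nuclear spacing for the vehicle, inhibitor and rescue conditions, treating independent cultures as the replicates. Report the differences with confidence intervals, and conclude that full scattering requires both MEK and Src activity in these cells.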